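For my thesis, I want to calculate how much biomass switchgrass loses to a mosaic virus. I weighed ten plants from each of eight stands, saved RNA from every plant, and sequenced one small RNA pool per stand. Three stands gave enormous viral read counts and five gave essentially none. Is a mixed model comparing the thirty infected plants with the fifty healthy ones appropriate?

Neither group is established yet. A strong library shows only that at least one plant is infected. A blank one can hide ten infections, because small RNA output depends on host silencing too. High counts elsewhere offer no assurance of sensitivity, and mislabelled plants could conceal or distort a biomass difference.

Screen all eight pools by RT-PCR with positive and negative controls, confirming products by sequencing. Assay every plant in the pools that amplify, including those with blank libraries. Then model biomass against individual infection status, with stand as a random effect.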